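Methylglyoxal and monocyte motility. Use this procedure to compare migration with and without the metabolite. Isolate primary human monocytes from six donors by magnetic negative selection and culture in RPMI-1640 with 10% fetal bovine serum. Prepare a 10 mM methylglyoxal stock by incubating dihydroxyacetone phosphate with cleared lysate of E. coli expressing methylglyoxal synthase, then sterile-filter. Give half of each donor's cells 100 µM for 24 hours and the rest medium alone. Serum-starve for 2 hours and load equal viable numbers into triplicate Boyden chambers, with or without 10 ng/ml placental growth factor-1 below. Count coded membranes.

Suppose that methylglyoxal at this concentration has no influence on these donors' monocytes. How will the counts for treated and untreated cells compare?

Let's follow what goes into each culture. A medium-only control works when the stock is essentially a pure compound. Ours is a cleared E. coli lysate, and going from 10 mM to 100 µM makes that reaction mixture 1% of the culture. Clearing and sterile filtration remove debris and bacteria, but lipopolysaccharide passes through, along with lipoproteins and nucleic acids.

Could we have diluted it enough? Even a modest lysate plausibly contains micrograms of endotoxin per millilitre or more, leaving roughly tens of nanograms per millilitre or more on our cells. Primary monocytes respond well below 1 ng/ml, and serum supplies the binding protein that helps deliver it to CD14 and TLR4. A preparation adequate for enzyme chemistry is thus a strong stimulus for these cells.

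We do load equal viable numbers, which largely handles cell death. It doesn't correct activation, however, and two hours of starvation won't undo a day of altered adhesion, cytokine secretion and receptor expression.

So we should expect the counts to differ even though methylglyoxal does nothing. Most likely, the treated cells will be stickier and fewer will cross, with a blunted response to placental growth factor-1, although the direction is less certain than the disturbance, especially for random migration. To test the metabolite, we should use purified methylglyoxal verified to be low in endotoxin. If we keep the enzymatic route, we should distil the product and compare it with an identically processed reaction lacking substrate. Polymyxin B alone would leave the other bacterial stimulants active.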